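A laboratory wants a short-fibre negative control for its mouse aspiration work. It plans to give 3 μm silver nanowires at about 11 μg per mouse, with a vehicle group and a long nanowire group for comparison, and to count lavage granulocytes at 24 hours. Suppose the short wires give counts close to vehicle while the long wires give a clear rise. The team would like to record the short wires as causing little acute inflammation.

Question 1. What is the usual way to read such counts, and where can it go wrong?

A count near vehicle is taken to mean little inflammation. The weakness is that washing retrieves only loose airspace cells and overlooks changes within the tissue. At 50 μg, long amosite can give a lower count than 14 μm silver nanowires despite causing more severe lesions.

Question 2. Does that weakness affect this sample?

It does not. These are 3 μm silver wires at about 11 μg, which produce no lesions at 24 hours for the wash to overlook. Counts and tissue sections tell the same story for this material. The supposed rise with the long wires also shows that the assay can detect a response.

Question 3. What should the team do?

It should take the low count at face value, with no extra histology group. It should record the short wires as causing little acute inflammation at this dose and time, and adopt them as its negative control.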